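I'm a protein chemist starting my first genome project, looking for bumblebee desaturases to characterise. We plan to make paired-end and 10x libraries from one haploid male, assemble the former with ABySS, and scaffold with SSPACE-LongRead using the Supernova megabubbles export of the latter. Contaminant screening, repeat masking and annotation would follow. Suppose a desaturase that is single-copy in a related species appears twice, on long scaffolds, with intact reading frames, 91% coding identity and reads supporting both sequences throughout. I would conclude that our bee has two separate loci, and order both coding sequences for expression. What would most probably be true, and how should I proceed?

The main question is whether the assembly could have made one gene look like two. Supernova is designed for diploid genomes, and its megabubbles export writes alternative versions of a region as separate records. In a diploid animal, alleles can consequently pass for duplicates. Here both libraries come from one haploid male, so there is no second allele. Diploid males do occur in bumblebees, particularly with inbreeding, but alleles differing at 9% of coding positions would be extraordinary.

Scaffolding could still misjoin contigs or leave a region represented twice. However, SSPACE-LongRead orders and links the existing ABySS sequences, and redundant copies of one locus should be identical or nearly so. A 9% difference amounts to roughly ninety changes in a typical desaturase coding sequence. Sequencing or joining errors would hardly produce so many while preserving both reading frames and read support throughout. That divergence is also enough for most short reads to distinguish the copies, making a mosaic sequence unlikely.

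The bee also carries gut microbes, food and possibly multiplying parasites, all of which contribute DNA. Their desaturases should be far more distant than 91% nucleotide identity, and long scaffolds give the contaminant screen plenty to work with. Stray DNA from another bumblebee species could have that similarity, but trace contamination is unlikely to assemble into a long, supported scaffold.

The single copy in the relative is little objection, because insect desaturases are frequently gained and lost, and its assembly could also have missed one.

Two separate loci are therefore very probably present, although whether they differ in substrate or product remains for the biochemistry to establish. Proceed with the planned pipeline and, given that result, order both coding sequences.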